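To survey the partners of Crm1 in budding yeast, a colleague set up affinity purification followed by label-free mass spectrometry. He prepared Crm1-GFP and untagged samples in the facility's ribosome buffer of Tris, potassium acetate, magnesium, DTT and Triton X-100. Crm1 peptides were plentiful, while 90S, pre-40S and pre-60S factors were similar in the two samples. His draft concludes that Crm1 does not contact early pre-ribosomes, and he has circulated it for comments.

Repeat the purification in a buffer suited to exportin interactions before keeping that conclusion. The facility's recipe works for assembly factors but can lose all of Crm1's pre-ribosome associations, and a mass spectrometer cannot detect what was washed away. The known pre-40S and pre-60S cargoes are missing too, so the lack of 90S factors is uninformative.

Lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.5% NP-40 Alternative. Add 1.5 volumes of detergent-free buffer to reach 0.2%. Bind to 25 µl of anti-GFP beads for two hours at 4°C and wash four times at 0.2% NP-40, then have the facility remove detergent before analysis. GTP-locked Ran is not needed, but replacing Triton alone may not be enough.

Because the supporting evidence is modest, divide one batch of broken cells between the two full recipes, with untagged controls. Assess 90S factors only once the established cargoes are enriched.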